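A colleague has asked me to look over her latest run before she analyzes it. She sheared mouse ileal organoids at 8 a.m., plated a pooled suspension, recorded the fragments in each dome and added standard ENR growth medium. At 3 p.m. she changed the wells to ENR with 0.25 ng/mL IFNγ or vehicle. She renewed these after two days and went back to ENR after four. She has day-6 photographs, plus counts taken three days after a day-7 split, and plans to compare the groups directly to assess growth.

The direct comparison is appropriate. What would undermine it is cytokine arriving just after shearing, when even this small amount of IFNγ prevents some damaged fragments from establishing. An investigator could then mistake an interaction with injury for an effect on growth. That vulnerability passes within about 90 minutes at this dose, and her fragments had from 8 a.m. until 3 p.m., roughly seven hours, without cytokine. The concern does not apply.

She can proceed with the usual analysis:

1. Code the photographs so that treatment is hidden, and apply one definition of a viable organoid throughout.
2. For each dome, divide viable organoids on day 6 by fragments seeded. Compare this establishment fraction between IFNγ and vehicle.
3. Outline the viable organoids and calculate an average area per well. Report this separately, since size reflects growth whereas number mostly reflects establishment and survival.
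4. Confirm that both groups were split at the same ratio on day 7. Then calculate relative growth as the treated count after passage divided by the corresponding vehicle count.
5. Plot the individual wells, treating them as technical replicates, and base any general conclusion on independent runs.

Her treatment length is also reasonable. Stem cells can decline after five days of IFNγ, and she stopped at four, which is a practical choice although not a proven safe limit. The counts after splitting will show whether the cultures kept their ability to regrow.

Any reproducible difference can be reported as the effect of four days of IFNγ under these culture conditions. She should include the dosing time in her methods, and she has no reason to redesign the experiment.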